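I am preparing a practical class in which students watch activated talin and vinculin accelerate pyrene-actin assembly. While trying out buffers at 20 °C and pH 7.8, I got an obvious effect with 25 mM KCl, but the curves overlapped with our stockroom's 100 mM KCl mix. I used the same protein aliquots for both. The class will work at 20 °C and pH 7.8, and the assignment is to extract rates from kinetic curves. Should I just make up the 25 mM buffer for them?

It would be a mistake to dismiss your comparison as misleading and rebuild the practical around heated cuvettes. Losing activity in salt misleads when someone uses a cool, alkaline assay to decide what mammalian proteins can do in cells. That question requires salt, temperature and pH to be matched together, because warmth and lower pH favor assembly and can offset weakened binding.

Your students will work at 20 °C and pH 7.8, exactly where you tested, and they only need curves to analyze. Your comparison therefore answers the question directly. Make the 25 mM buffer.

Prepare one batch for the whole class, keeping the other ingredients and protein concentrations as they were in your successful run. Account for any KCl carried in with the protein stocks. Have each group record actin alone and actin with the complex, fit the steepest part of each trace, and divide the slope with the complex by the slope without it. Run one thawed set of aliquots on a classroom instrument beforehand to confirm that the curves finish within the session.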